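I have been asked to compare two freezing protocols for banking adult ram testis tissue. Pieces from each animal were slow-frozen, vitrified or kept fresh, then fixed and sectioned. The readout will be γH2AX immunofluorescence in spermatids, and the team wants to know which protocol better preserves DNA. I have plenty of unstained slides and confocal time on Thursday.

The natural first move is to draw DAPI outlines and measure everything inside. But the acrosome is plastered onto the nucleus, and anti-γH2AX may stick to it. If freezing distorts acrosomes, I could mistake that for a change in DNA damage. The suspicion comes from an unconfirmed mouse observation, and other labs have not seen the signal in round spermatids, so I must look for myself in ram.

Leaving out the primary won't help, as false and true signal would vanish together. Bright sex bodies won't tell me what else the antibody binds.

I will therefore combine γH2AX and DAPI with about 5 µg/mL peanut agglutinin. I need spectrally distant dyes, sequential channels and singly stained controls so that bleed-through cannot imitate overlap. I will space optical sections about 0.3 µm apart and work from individual slices and orthogonal views.

The deciding job is a stage-by-stage survey of fresh tissue. Does γH2AX follow the granule, cap or ridge? Wherever it doesn't, I keep the complete DAPI mask. Wherever it does, I subtract an acrosome mask enlarged by our measured blur, allowing more in z.

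A round spermatid will need a focus in the retained region to count. I will try twice nucleoplasmic background in two planes, then tune that on untreated and irradiated samples. Cells I cannot resolve go down as unscorable. For elongating cells, I will average background-subtracted intensity in the retained region at matched steps. Their remodeling produces real γH2AX, around steps 9–12 in mice, and I must locate the ram equivalent.

Any mask needs validating, so I will rerun each ram without it and with a broader border, tabulating lost volume and unscorable cells per protocol. A gap that closes on masking could be acrosomal. Before recommending either protocol, I want agreement from an unrelated γH2AX antibody and TUNEL. H2AX-null tissue would expose nonspecific staining, but I have none from sheep.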